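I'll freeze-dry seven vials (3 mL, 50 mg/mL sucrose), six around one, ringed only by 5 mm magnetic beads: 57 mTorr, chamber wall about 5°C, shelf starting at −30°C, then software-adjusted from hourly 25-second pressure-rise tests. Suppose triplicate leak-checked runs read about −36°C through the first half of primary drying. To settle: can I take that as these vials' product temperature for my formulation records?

A pressure-rise test infers temperature from the vapour pressure of ice, roughly 150 mTorr at −36°C. The method is normally used with well-loaded shelves, so the first question is whether seven vials can fill the chamber quickly enough. An incomplete rise could give a falsely cold fit, and that bias would repeat in all three runs.

What matters is the load relative to chamber volume. At a rough sublimation rate of 0.1 g per hour per vial, a miniature chamber of about 10 litres initially gains around 20 mTorr per second. The gap from 57 to 150 mTorr then closes with a time constant near five seconds, so 25 seconds is adequate. A 100-litre chamber would be troublesome, but a seven-vial array with a cooled wall points to a miniature dryer. A plateau in the raw traces would confirm adequate filling.

The second difference is that six of the seven vials are edge vials, and the beads provide little shielding from a wall about 40°C warmer than the ice. Because the fit favours colder vials, warm and cold deviations need not cancel. However, radiation produces real warming that the vapour pressure reflects, and the six similar outer vials supply most of the ice surface. Their difference from the centre is probably only around a degree, with the reading lying between them.

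Finally, dried sucrose can absorb vapour during the test and depress the result. A one-degree error requires a shortfall of roughly 16 mTorr. This becomes more plausible late in drying, when the dry layer is thick and some vials are running out of ice, than during the first half.

About −36°C can therefore be recorded as the product temperature, described as the pressure-rise batch value at the sublimation front during the first half of primary drying, with a rough uncertainty of 1 to 2°C. Vial bottoms will be slightly warmer. The record should include the wall temperature, pressure and actual shelf history.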